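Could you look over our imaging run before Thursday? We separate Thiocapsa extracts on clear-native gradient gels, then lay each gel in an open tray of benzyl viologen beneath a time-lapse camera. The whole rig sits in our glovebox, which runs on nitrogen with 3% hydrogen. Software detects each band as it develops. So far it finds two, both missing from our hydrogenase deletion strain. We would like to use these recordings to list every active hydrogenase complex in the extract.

Replace the open tray first. Your glovebox supplies only about 25 µM dissolved hydrogen, against 800 µM under the pure gas. Hydrogen both feeds these enzymes and helps reactivate them, so even an abundant complex may give the camera nothing to record.

Seal the gel in a transparent, gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. Flush with 100% H2 at a safely vented station, and film through the wall under that gas until no new bands emerge. Build your list from this recording, keeping a matched glovebox gel only for comparison.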